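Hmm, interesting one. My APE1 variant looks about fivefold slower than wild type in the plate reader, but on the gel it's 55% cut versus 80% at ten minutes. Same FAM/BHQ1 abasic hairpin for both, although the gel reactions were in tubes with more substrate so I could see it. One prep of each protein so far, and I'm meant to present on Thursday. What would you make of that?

Those results may well agree. A late endpoint compresses rate differences: assuming first-order kinetics, 55% and 80% cut already imply about twofold, and more if wild type has plateaued. If you scanned FAM, residual quenching of the intact hairpin may inflate both percentages, but probably changes that ratio little.

The likeliest cause of any remaining gap is substrate concentration, because a variant with a higher Km catches up as substrate rises. Next is loss of dilute enzyme to the plate, which 0.1 mg/mL BSA and a low-binding plate should fix.

Before Thursday, run one plate with both proteins at both substrate concentrations, in triplicate, matching buffer, magnesium and temperature. Use fresh dilutions with BSA and compare slopes over the first 10% of cleavage. If the gap narrows only at high substrate, that points to Km, while narrowing at both suggests handling or conditions. If it stays fivefold, run a gel time course at 1, 2, 5 and 10 minutes, quantifying against equimolar intact and fully cut standards. BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification, so correcting bands with the plate reader's quenching ratio could greatly underestimate cleavage.

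With one prep each, a difference in active enzyme could masquerade as a mutation effect, so compare the stocks by SDS-PAGE now and make second preps later. I'd present it as "about fivefold slower at low substrate, preliminary, one prep each", with the gel confirming cleavage and the direction of the effect.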